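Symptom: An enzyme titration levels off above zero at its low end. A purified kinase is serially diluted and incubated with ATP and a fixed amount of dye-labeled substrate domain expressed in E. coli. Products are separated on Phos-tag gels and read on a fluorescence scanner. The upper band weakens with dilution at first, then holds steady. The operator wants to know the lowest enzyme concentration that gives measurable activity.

Possible cause: The substrate acquired phosphate inside the bacteria, which can happen even without a kinase domain. The scanner counts those molecules as product, so an inactive dilution looks active. How widespread this is remains unknown, and each lot needs checking.

Diagnosis: Load substrate alone, before and after phosphatase treatment, on gels with and without Phos-tag. A phosphatase-sensitive upper band confined to the Phos-tag gel confirms the cause.

Remedy:

1. Incubate the lot with alkaline phosphatase until that band stops declining. Omit this treatment if the kinase requires a primed substrate.
2. Repurify through an affinity tag that the phosphatase lacks, because residual enzyme would erase product.
3. Dialyze into assay buffer free of phosphate and EDTA, then check for remaining shift.
4. Repeat the series from this lot, including a kinase-free tube and complete reactions stopped immediately.
5. Calculate upper/(upper + lower) for every lane and subtract the immediately stopped value.

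Call a dilution active only if it reproducibly exceeds that starting value and phosphatase reverses the gain.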